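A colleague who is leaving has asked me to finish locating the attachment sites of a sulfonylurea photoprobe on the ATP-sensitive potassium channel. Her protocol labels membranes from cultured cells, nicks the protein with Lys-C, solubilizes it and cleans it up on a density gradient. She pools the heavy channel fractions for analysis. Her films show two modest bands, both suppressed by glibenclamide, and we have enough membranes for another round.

Above all, I must identify the competable bands in the entire gradient before pooling anything. The cleanup could be discarding part of the answer. Once nicked, a channel can leave a strongly labeled domain in the light fractions while the remainder sinks about as far as ever. Other sulfonylurea-binding proteins could be up there too, so each candidate needs sequencing or mass spectrometry.

I'll split the membranes three ways: no protease, protease, and protease after labeling with excess glibenclamide. Every fraction and pellet gets a stained gel and a film. Separately, I'll purify some channel, label it, digest it and skip the spin. If that lane shows more than her two bands, I'll suspect shedding, with the caveat that purified channel may label or cleave differently. There is little precedent to say how often this happens.

Each fragment's share will be its loading-corrected, competable signal summed down the tube, divided by the total for all channel fragments. That total should approach the no-protease value. These shares will tell me where the probe crosslinks, but they won't give affinity or the number of pockets.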